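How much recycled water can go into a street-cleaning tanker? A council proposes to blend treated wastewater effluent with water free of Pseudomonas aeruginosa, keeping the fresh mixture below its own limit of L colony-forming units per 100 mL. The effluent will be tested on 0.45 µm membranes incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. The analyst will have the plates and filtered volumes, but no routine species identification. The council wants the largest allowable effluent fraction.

**1. Why can't the blend be calculated from the first plate reading?**

The allowable fraction varies inversely with the concentration, so counting errors pass straight into it. In treated effluent on this agar, the customary blue or green rule finds under a tenth of true colonies, because most are brown-tinged. It could therefore permit too much effluent. Including brown finds about 85%, but around a third of that wider count consists of other organisms.

**2. How should the analyst obtain a better count?**

The analyst should require regrowth off the membrane. About a quarter of the coloured colonies from effluent fail this test, and nearly all of them are false positives.

Pick every blue, green, brown or brown-tinged colony from a countable membrane. Streak each directly on fresh RAPID'P. aeruginosa agar, allowing no more than eight to a plate. Incubate for 21 ± 3 hours at 41.5 ± 1 °C, and call the number that regrow R. Very few true colonies are sacrificed, and the false share shrinks to roughly a tenth. Any isolate kept for later work still needs identifying.

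**3. How does that count set the blend?**

For V mL filtered, the concentration per 100 mL is C = 100R/V. A mixture with effluent fraction f initially contains fC, so the ceiling is f = L/C, capped at 1. If C were four times L, effluent could make up at most a quarter of the load. The working fraction should sit below that ceiling, since samples vary and the colour rule misses some true colonies.

A student asks, "Do we actually know why something would grow on the filter and then refuse the very same agar?"

The cause is unsettled. The membrane might shelter cells from the selective ingredients, or nearby bacteria might supply nutrients. The screen works in treated effluent whichever explanation holds, so restreak and calculate the blend from R.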